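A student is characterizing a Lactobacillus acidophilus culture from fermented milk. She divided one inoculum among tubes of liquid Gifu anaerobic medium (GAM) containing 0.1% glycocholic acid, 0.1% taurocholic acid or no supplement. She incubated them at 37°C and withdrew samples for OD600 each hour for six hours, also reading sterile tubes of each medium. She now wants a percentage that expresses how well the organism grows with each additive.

An optical density reading has two contributions. The medium and cuvette supply a background, B, while suspended cells scatter light roughly in proportion to their biomass, X. Within the instrument's linear range, the reading is therefore R = B + kX, where k depends on the optics and the cells.

This describes the culture only if the portion withdrawn represents the tube. That condition can fail in GAM containing 0.1% glycodeoxycholic acid, which may gradually become solid. The evidence is limited, but the sensible precaution with that compound is to use 0.05% and check hourly that it flows. This student's additives are glycocholic and taurocholic acids. Despite the similar name, glycocholic acid is a different compound, and both of hers are usable at 0.1%. The ordinary calculation applies to her data as they stand.

1. Remove the background by subtracting the matching sterile reading from each culture reading. This leaves R − B = kX.

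2. Divide the corrected treated value by the corrected control value from the same hour. If the cells scatter light similarly in both tubes, k cancels and leaves the ratio of their biomasses.

3. Express this as a percentage: relative turbidity = 100 × (treated reading − treated blank) / (control reading − control blank).

4. Repeat for every hour and each additive, and plot the percentages against time. Because the tubes shared an inoculum, the curves should begin near 100, although low early readings can be noisy.

A curve that stays near 100 means the treated culture is keeping pace with the control. A falling curve means it is lagging behind. Slower growth alone can produce that fall, and dead cells can still scatter light, so she would need colony counts before concluding that either additive kills the bacteria.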